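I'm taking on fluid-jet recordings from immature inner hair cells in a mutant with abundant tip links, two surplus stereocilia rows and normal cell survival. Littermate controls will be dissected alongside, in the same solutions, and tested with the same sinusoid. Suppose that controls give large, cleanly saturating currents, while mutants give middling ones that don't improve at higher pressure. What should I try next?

Most people would blame the solutions or a blocked jet, but healthy control currents under the same conditions would dispose of that.

I'd be more concerned about having only one dial, intensity, for a structure whose parts may not respond together. Turning such a dial can injure the accessible parts before it engages the others. A lack of improvement then says little about what remains untapped.

With surplus rows, the bundle may follow the jet badly, probably sparing some rows, and higher pressure can separate them and abolish transduction. I might diagnose a channel deficit in cells that have current to spare.

So my next move would be to back off in fresh cells, since a harder sinusoid risks splitting the bundle short of full recruitment. At an amplitude that preserves cohesion, I'd give two equal bursts with a sustained push toward the tallest row between them. I'd try 100 ms at a quarter of the sinusoid's peak drive, and increase it gradually until the second response gains no more. The second-to-first ratio is the readout: above one suggests missed current, while below one suggests adaptation, rundown or damage. I'd also run pairs without the push, to exclude an effect of repetition.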